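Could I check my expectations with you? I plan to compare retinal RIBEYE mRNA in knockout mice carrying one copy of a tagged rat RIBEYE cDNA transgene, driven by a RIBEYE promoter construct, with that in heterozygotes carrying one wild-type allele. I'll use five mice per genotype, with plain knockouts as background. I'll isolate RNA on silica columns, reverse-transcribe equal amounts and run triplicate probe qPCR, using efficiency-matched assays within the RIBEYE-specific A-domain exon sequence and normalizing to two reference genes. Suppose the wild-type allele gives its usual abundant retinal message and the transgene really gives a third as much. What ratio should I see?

Let's start with what each mouse contributes. The heterozygote has one working allele, whose output we call 1, and the transgenic knockout has one transgene producing a third of that. We are already comparing one source with one source, so there is no factor of two to correct. The A-domain assays also avoid CtBP2, which shares the B-domain sequence, and matched efficiencies let us compare the rat and mouse targets.

The risk we should size up is genomic DNA. An assay within one exon amplifies DNA as readily as cDNA, silica columns let some DNA through, and you haven't mentioned DNase. If the knockout deletes the assayed sequence, plain knockouts won't reveal that background either. Adding the same DNA signal to both groups would push our ratio towards one.

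How much would we need? To move 0.33 to 0.40, DNA would have to contribute about 11% of the heterozygote's true RNA signal. Each cell carries just one target DNA copy, and the column removes most of it. Against that, we have an abundant message in photoreceptors and bipolar cells, which make up most of the retina. If we roughly assume tens to hundreds of transcripts per cell and a few percent DNA carryover, the DNA contribution is around 1% or less, even allowing for incomplete reverse transcription. That would take us only to about 0.34. A no-RT control on both target-bearing genotypes, coming up at least five or six cycles later, would confirm that it is negligible.

So we should see a transgenic-to-heterozygote ratio of about 0.33, with the transgenic samples crossing threshold roughly 1.6 cycles later after normalization, assuming near-doubling each cycle. Plain knockouts should sit at or near background, provided their deletion removes the assayed sequence.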